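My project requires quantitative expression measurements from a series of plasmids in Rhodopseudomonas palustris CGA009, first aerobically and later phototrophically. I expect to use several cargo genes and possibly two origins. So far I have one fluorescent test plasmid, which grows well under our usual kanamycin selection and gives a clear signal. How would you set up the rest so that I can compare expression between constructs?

Start with gentamicin at 300 µg/mL. Kanamycin can perform equally well for pBBR1 carrying mRFP, yet leave less than one plasmid per chromosome with lacZ cargo or an RSF1010 origin. Such cultures still grow and give signal, often severalfold weaker, so your test plasmid cannot validate the series.

1. Test selection on wild type under your assay conditions. Record how soon each antibiotic stops growth, then plate without it and wait ten days for survivors. You want fast, irreversible arrest. Expect kanamycin to take roughly twice as long or more, although weak killing is not proven to cause poor maintenance.
2. Shield the reporter from marker transcription by reversing the cassette or inserting a terminator such as rrnC. Read-through can inflate signal severalfold.
3. Pilot each exact combination of origin, marker and cargo. This matters most, because a substitute reporter can conceal failure.
4. Extract total DNA at mid-exponential phase. Quantify the marker and the single-copy chromosomal gene dxs by qPCR, using standard curves with 90–110% efficiency. Divide marker copies by dxs copies. A result below one means poor maintenance.
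5. Count dark cells by flow cytometry for fluorescent constructs, comparing independent transformants and revived stocks. Even well-maintained pBBR1 can leave about a fifth dark.
6. Repeat the checks phototrophically, where copy number may differ greatly. Measure expression there by RT-qPCR or enzyme assay, because common fluorescent proteins need oxygen.

If a construct fails, change its marker before increasing the dose, which can slow growth without a known benefit. Integration into the native plasmid is another option, but verify segregation at your site, especially during phototrophic growth.

This advice rests on few replicates in one strain, and gentamicin's advantage for phototrophic maintenance is inferred, so let your checks decide. Any kanamycin construct that passes them is reasonable to keep.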